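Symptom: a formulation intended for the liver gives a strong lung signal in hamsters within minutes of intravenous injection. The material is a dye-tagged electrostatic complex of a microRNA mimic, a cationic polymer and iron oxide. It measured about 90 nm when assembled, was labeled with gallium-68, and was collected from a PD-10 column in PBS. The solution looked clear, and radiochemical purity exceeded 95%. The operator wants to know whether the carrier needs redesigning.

Most people first repeat the thin-layer chromatography, but that only shows whether the metal is bound. Desalting into PBS can itself clump these complexes into micron-sized aggregates, which remain radiochemically pure and can lodge in pulmonary capillaries.

To diagnose this, make a batch with nonradioactive gallium and measure its size immediately before and after the column. A new large population implicates the cleanup.

To correct it, proceed as follows.

1. Pass the pooled fractions through a sterile 0.22 µm PVDF membrane, provided the main population is well below 200 nm. Expect roughly 80% recovery. Light scattering exaggerates the share held in large particles.
2. Require one size peak and a polydispersity index under about 0.3. An agarose gel should show free RNA only with heparin.
3. Assay the filtrate's activity and its fluorescence against standards of the same particles.
4. Inject a volume equal to dose per kilogram × body mass ÷ filtrate concentration, within permitted limits.

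Lower lung uptake is inferred from the better size distribution and is not assured. Image the filtered material before changing the carrier.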